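In mouse iNKT development, a PLZF-Cre conditional knockout can look normal even when the germline knockout is severely affected. Germline loss of Il2rb (CD122) sharply reduces thymic iNKT cells, yet PLZF-Cre deletion leaves their numbers, stages and subsets unchanged in unchallenged mice. Assuming that the protein disappears when the driver turns on would lead you to predict a defect that never comes, or to declare the gene dispensable without having removed its product.

For this cross, expect normal populations and late, incomplete deletion. Deletion is rare at stage 0 and rises through stages 1 to 3 without reaching all mature cells. Compared with undeleted cells, deleted mature cells have much less CD122 and markedly less of its downstream target Bcl-2, but they keep some surface receptor. Their stage distribution matches that of undeleted cells, so escape from deletion cannot alone explain normal maturation.

Late deletion and leftover receptor are likely explanations for the normal phenotype. The germline defect could also partly reflect CD122 loss in other cells, since those mice lack mature regulatory T cells.

Whether other floxed genes or PLZF-Cre lines behave this way is not established, so begin with a small pilot. Stain thymocytes from conditional mice and Cre-negative littermates for the target protein at stages 0 to 3, including a background control. If the allele carries a deletion reporter, track it by stage and compare deleted with undeleted cells in each mouse. Calculate residual protein from fluorescence intensities as (deleted − background) / (stage-matched control − background).

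If protein remains at the stage of interest, a normal phenotype shows only that cells tolerate the loss achieved. The first things to try then are an earlier driver such as CD4-Cre, checked the same way, or mixed knockout and wild-type bone marrow chimeras to test for a cell-intrinsic requirement.

Treating the cross as a true knockout is still right for steps that come after nearly all cells have lost the protein. A clear defect against proper controls, including Cre-only mice, also shows that the gene matters, because partial deletion can hide a requirement but cannot invent one.

Before predicting a phenotype or calling a gene dispensable, measure its protein stage by stage, and base your interpretation on when it is actually lost.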